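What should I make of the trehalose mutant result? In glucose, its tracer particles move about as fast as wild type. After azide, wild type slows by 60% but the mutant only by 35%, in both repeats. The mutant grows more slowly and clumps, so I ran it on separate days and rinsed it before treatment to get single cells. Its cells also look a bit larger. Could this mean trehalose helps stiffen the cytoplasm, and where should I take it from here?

It could, but for now the mutant is also the only strain that was rinsed, and it was measured on different days. The rinse is my first suspect, especially if it was sugar-free. Yeast washed that way and given azide in glucose medium slow much less than yeast dosed directly in their culture, possibly because their cytosol acidifies less. That alone could produce a gap like yours. Growing cells in glucose also contain little trehalose, so it would need to accumulate during treatment or act indirectly.

Run both strains side by side, rinsed and unrinsed, with and without azide, on three days. Start the mutant earlier so both reach about OD 0.4 together. For unrinsed samples, add azide straight to the culture and track cells at the edges of clumps. If rinsed wild type also slows by about 35%, handling explains it. In future, disperse both strains by brief, gentle sonication in their own medium.

If the difference survives, check ATP and cytosolic pH next. This matters particularly for tps1 mutants, which have disturbed glycolysis, while tps2 mutants accumulate trehalose-6-phosphate. Either could respond differently without trehalose stiffening anything. Compare size-matched cells in your existing movies too, and measure volume before and after azide, since less shrinkage would mean less crowding.

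The persuasive evidence would be trehalose rising in wild type within your treatment window, complementation restoring the response, and rescue by external trehalose in a mutant expressing the Agt1 transporter. Until then, describe it as reduced slowing after azide.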